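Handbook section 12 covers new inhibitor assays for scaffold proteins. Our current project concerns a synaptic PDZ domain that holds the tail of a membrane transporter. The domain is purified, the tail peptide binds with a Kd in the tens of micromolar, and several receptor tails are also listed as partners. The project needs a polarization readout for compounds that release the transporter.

Polarization rises when protein binds a dye-labeled peptide and slows its tumbling, so any ligand of that groove can report occupancy.

1. Identify tails sharing the groove, because the labeled transporter tail would stay mostly free and might be insoluble.
2. Label the tightest binder likely to remain soluble, because it needs less protein.
3. Check its solubility and Kd, then bind about half, because excess protein makes inhibitors look weaker.
4. Titrate in unlabeled transporter tail. A fall toward free-tracer polarization confirms competition and establishes your positive control.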